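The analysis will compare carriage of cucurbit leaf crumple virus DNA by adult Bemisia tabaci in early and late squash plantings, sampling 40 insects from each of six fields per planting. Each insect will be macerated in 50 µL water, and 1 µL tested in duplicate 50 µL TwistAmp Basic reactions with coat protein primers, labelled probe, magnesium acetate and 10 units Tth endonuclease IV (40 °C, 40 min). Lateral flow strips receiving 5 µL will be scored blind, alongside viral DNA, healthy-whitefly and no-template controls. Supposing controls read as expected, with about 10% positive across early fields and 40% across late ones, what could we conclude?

A viral genome in a whitefly sits as circular single-stranded DNA inside a capsid, in the gut, haemolymph or salivary glands. Maceration releases it into water along with insect proteins and nucleases. Exposed DNA could decay during a long warm wait, but little should be lost over minutes or on ice. Once in the reaction at 40 °C, accessible genomes are copied, and the probe binds the product, is cut and is extended into the doubly labelled molecule that the strip captures.

The main question is whether the accompanying insect material blocks copying or cleavage, making carriers appear negative. Purified viral DNA controls would not reveal this. However, a whitefly weighs roughly 20 to 50 µg, and only a fiftieth enters each reaction. The genome therefore meets about a microgram of tissue at most, diluted some 50,000-fold, in a chemistry that tolerates crude extracts well. To turn a true 40% into 10%, inhibition would have to hide three quarters of early carriers while sparing late ones. That is implausible for the same insect from the same crop at this dilution, although a few with very little virus could be missed in either planting.

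The result would support the conclusion that detectable viral DNA carriage is about four times as common in late plantings, roughly 96 of 240 insects against 24 of 240, provided the pattern holds across fields. It would not establish that the positive insects can transmit, since recently ingested virus also counts, or that planting date itself caused the difference.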